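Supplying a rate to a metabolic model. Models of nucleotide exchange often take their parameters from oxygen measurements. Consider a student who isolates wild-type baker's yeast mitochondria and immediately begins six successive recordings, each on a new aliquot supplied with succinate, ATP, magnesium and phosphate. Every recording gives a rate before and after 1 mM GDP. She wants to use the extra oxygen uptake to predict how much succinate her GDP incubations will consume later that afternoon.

Fresh yeast mitochondria can respond to GDP about 2.3-fold in the first recording, then only about 1.25-fold for hours. Averaging all six increments could therefore inflate the predicted extra succinate consumption by about two thirds, however the aliquots were shuffled.

Report the first recording separately. Subtract each baseline from its GDP rate and, starting 15–30 minutes after the first recording, find two consecutive increments that agree within normal repeatability. Give the model the mean from there onward, provided the last recording still agrees. Always check, because this pattern is documented in only one strain and laboratory.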